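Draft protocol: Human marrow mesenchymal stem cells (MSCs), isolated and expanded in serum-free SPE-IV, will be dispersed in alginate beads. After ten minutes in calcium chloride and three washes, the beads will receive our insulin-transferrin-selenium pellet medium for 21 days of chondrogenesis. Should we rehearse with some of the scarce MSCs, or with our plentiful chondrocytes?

Comments: Calcium injury is the familiar concern, but the exposure is brief and well washed out. More consequential is that a recipe established for aggregated cells must now sustain isolated ones. Separation can expose needs that a lean medium never had to meet, possibly through lost contact and anchorage, and a hardier substitute cell will conceal them.

In agarose, pellet medium can fail to keep such MSCs alive while chondrocytes survive. Keeping 5% SPE-IV protects them and permits differentiation, though the evidence is limited. For alginate this is only a suspicion, but a successful chondrocyte rehearsal could persuade you to commit every MSC to an inadequate medium. Rehearse with the MSCs.

1. Culture beads with and without 5% SPE-IV, maintaining it at every feed.
2. Compare live/dead staining in intact beads around day 10.
3. Check cartilage-specific procollagen IIB in live cells at day 21.
4. Adopt the supplement if it improves survival and allows conversion, titrating around 5% if needed.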